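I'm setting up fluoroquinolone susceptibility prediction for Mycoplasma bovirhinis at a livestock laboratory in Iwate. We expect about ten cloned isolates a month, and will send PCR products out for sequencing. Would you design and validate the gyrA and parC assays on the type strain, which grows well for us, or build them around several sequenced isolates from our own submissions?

In your first option, the material that defines the test also certifies it. Such a control is bound to pass, and tells you nothing about variants that lack the recognised site. Fly geneticists meet this with an antibody that binds one species' version of the germ-cell protein Vasa. Controls stain brightly, yet early germ cells in hybrids seem absent when they display only the other parent's version.

Your type strain would be that bright control, while field isolates bring the other version. Expect to miss about half of the relevant mutants, and to send out reassuring reports on them.

The reason is parC′, a divergent homolog that most surveyed Japanese isolates carry, usually together with parC. Often it alone has the Ser80 substitution. So build on your own isolates, making sure that their genomes include both homologs. Design separate pairs for gyrA, parC and parC′, placing the 3′ ends at differences flanking the conserved resistance region. Confirm specificity by sequencing products from an isolate with both copies, and then run all three reactions on every submission. Report predicted low susceptibility for a GyrA Ser83 change with a Ser80 change in either copy, and treat failure of both homolog reactions as an invalid test.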